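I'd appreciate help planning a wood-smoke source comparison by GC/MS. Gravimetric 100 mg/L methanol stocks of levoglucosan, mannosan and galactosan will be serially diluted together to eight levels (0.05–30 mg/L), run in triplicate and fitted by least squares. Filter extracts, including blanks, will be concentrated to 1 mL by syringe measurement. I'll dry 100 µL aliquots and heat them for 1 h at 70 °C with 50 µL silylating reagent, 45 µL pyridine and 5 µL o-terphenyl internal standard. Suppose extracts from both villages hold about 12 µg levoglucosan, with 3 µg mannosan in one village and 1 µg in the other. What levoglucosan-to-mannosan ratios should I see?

The detail that matters is that your three sugars are diluted together and then measured in the same extract. Serial dilution does accumulate volume error, and a syringe reading of 1 mL might be off by a few percent, so it is worth asking how much of that reaches the ratio.

Very little does. If an extract is really 1.05 mL, levoglucosan and mannosan both read about 5% low, and their quotient is unchanged. The same holds for the 100 µL aliquot and the internal standard addition. Dilution errors affect all three sugars equally at each calibration level, so they largely cancel too. A small residue can survive because the two sugars are read at different parts of their curves, but that should be roughly a few percent, against a threefold difference between villages. Those volumes belong in the uncertainty budget for absolute concentrations, but they won't alter this comparison.

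You should see levoglucosan-to-mannosan mass ratios of about 4 in the village with 3 µg mannosan and about 12 in the village with 1 µg. The extracts will contain 12 mg/L levoglucosan and either 3 or 1 mg/L mannosan, all within your calibration range. As the sugars are isomers, the molar ratios are the same. A ratio near 4 is typical of softwood smoke, while 12 points towards a substantially larger hardwood contribution.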